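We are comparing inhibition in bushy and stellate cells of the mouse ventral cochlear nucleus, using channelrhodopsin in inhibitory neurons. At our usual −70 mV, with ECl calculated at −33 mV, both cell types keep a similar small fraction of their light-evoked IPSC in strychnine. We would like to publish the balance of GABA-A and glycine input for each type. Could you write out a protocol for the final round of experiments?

Measure a current-voltage relation for both components in every cell, and compare their slopes. Their reversals can differ by 10–15 mV and fall up to about 30 mV negative to calculated ECl. Your usual potential could thus understate the GABA/glycine ratio severalfold in one cell type and only slightly in the other, making different inputs look alike.

1. Patch with a caesium internal containing QX-314. Apply 800 ms steps from −105 to +15 mV in randomized 10 mV increments, flashing about 600 ms into each. Collect four repeats, leaving 10 seconds between trials.
2. Run the series again in strychnine, and once more with gabazine added to establish complete block.
3. Fit a cubic polynomial to the baseline around each response, leaving out the roughly 100 ms response itself. Subtract it to remove leftover voltage-gated current.
4. Average the evoked current in one window, such as 4–20 ms after light onset.
5. Calculate the actual voltage as V = command − junction potential − total current × uncompensated series resistance.
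6. Fit splines, because the relations may rectify. Use the strychnine data for GABA, and subtract them from control at matching corrected voltages for glycine.
7. Read each reversal from its zero crossing and each conductance from its slope at −60 mV. Calculate g_GABA/(g_GABA + g_gly) cell by cell.
8. Cross-check against current ratios far from both reversals, at +10 to +40 mV. Expect these to run high by up to about a quarter.

In the paper, give the flash duration and window, since longer flashes favour the more sustained GABA response. Note also that somatic slopes can undercount distal synapses.

The reversal offsets have no settled cause, and findings vary among laboratories, so see whether your cells show them. If both components reverse together, current ratios are adequate.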